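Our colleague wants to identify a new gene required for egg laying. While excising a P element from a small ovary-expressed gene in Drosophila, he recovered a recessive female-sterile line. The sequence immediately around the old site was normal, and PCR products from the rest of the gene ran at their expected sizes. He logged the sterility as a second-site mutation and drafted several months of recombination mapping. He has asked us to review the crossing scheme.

The scheme assumes that the original gene has been excluded, and it has not. Excision lines lacking any remnant can harbor indels of a few bases 1–2 kb from the site. His read was too short to reach one, and his gels could not resolve one. He might spend months mapping back to his starting point.

He should first sequence overlapping products from homozygotes, spanning the complete transcript, the promoter and at least 2 kb on each flank. Sequencing the parental insertion stock, background strain and sibling alleles alongside will separate new changes from existing polymorphisms. Every change private to the sterile line deserves an independent PCR, even in non-coding DNA.

His first crosses should be to a spanning deficiency, independent alleles and mutants of adjacent genes. Sterility over the deficiency and the alleles would call for transgenic rescue, and for wider sequencing if nothing has turned up. Fertility over the deficiency would justify his mapping scheme. Too few distant lesions are known to predict the outcome, so the log should list the cause as undetermined.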